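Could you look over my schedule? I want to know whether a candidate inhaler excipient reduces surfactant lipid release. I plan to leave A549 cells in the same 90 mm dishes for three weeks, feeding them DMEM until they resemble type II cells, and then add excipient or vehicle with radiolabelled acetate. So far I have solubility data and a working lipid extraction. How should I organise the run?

Move your harvest to day 7. Secretion per unit protein peaks around then. After three weeks, phosphatidylglycerol synthesis has largely gone and roughly a third of the cells may be dead or dying despite feeding, so your excipient would have little healthy output to inhibit. Stalled growth, stored lipid and abundant surfactant protein A can all accompany that decline.

Seed 200,000 cells per dish in low-glucose DMEM with 10% serum, feeding every two to four days. On day 5, add excipient or vehicle in serum-free medium containing 0.5 µCi/mL carbon-14 acetate. Collect medium and cells 48 hours later.

Extract the medium's lipids, multiply their counts per millilitre by medium volume, and divide by cell protein. Confirm the trend per cell. Separate cellular lipids by thin-layer chromatography, reporting totals alongside percentages. Stain unlabelled companions of both groups with annexin V and propidium iodide, since lipid shed by dying cells could hide inhibition.

The exact peak rests on limited evidence, so compare days 4, 7 and 10 if you change density or medium.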